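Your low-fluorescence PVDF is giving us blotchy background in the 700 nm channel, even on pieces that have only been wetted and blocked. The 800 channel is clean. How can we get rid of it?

The likeliest causes are uneven wetting or something fluorescent picked up from the alcohol, trays or blocker. Since it appears without antibodies, you can leave those alone. Coomassie residue, bromophenol blue and pen ink all show strongly at 700 nm, so shared trays and forceps are the first things I'd check.

To find the source, clean the scanner glass with water and then the alcohol its manufacturer recommends, and scan it empty. Next, using clean forceps and new dishes, scan a dry piece straight from the pack, one wetted in fresh methanol and rinsed in water, and one wetted and blocked. Add a fourth processed in your usual tray, and keep the scan settings identical. The first step that produces blotches is the one to fix.

If only the usual tray gives them, replace it and keep a set just for fluorescent blots. Clean forceps with methanol, wear powder-free gloves and label only in pencil.

If they appear on wetting, use fresh, high-grade methanol and avoid denatured ethanol, whose additives can fluoresce. Immerse the membrane for about 30 seconds until uniformly translucent, rinse in water, and equilibrate in TBS for five minutes. Keep it submerged, and rewet in methanol if white patches appear.

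If they appear on blocking, make fresh, fully dissolved blocker or try a commercial one intended for near-infrared work. Block for an hour with enough volume for the membrane to move freely, and leave out Tween until the antibody steps, since it can raise background on unblocked membrane.

If the untouched piece is already blotchy, the membrane itself is contaminated or faulty. Try a sheet from another lot, and send technical support the lot number and scans with a replacement request. Nitrocellulose is a good substitute because its background at 700 nm is usually low. In the meantime, put your weakest target in the clean 800 channel.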